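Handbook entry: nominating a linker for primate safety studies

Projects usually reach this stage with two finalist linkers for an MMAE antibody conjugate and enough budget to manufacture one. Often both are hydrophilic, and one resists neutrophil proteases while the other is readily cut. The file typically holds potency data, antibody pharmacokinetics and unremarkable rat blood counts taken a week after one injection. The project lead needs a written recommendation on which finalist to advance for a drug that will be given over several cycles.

Do not declare a tie on marrow safety from that file. First-week injury appears mostly to reflect hydrophobicity, while harm from protease cleavage seems to emerge with repeated dosing. Base the nomination on the following comparison.

1. Put both linkers on the same nontargeting antibody at about four drugs per antibody, and confirm similar hydrophobicity and antibody exposure. Otherwise, a difference cannot be assigned to cleavage.
2. Incubate fluorescently labeled conjugates in plasma for 96 hours at 37 °C, then measure high-molecular-weight species by size-exclusion chromatography. This checks that nonspecific binding matches.
3. Give rats vehicle or either conjugate at 10 mg/kg intravenously on days 1, 8, 15 and 22. **This step matters most, because it lets injury accumulate.** Use five or six per group, as three can reveal only a large effect. Save money by omitting interim necropsies.
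4. Count neutrophils and reticulocytes before dosing on days 8 and 22, and on day 28 or 29. Make the late comparison between conjugates primary, since separation is expected then. An optional day 5 sample catches transient loss.
5. Grade myeloid and erythroid cellularity in sternum and femur on day 29, to confirm that blood changes come from the marrow.
6. Measure unconjugated MMAE if possible. Cleavage can raise it even when antibody exposure matches.
7. Continue without escalating if early counts are normal, because that is expected. Recheck binding and clearance after a large early gap. Lower the dose if both conjugates cause severe depletion, which would hide a difference.

Favor the resistant linker if the groups start alike, the cleavable group worsens late, histology agrees and efficacy is comparable. Evidence for this schedule is thin, so show the whole time course in the recommendation. State that it identifies neither the protease nor its site of action, and does not address target-mediated toxicity.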